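Does a bigger halo mean a better bacterial detergent? Spray oil over colonies on agar, and rings appear where their surfactants have spread. Yet a strain with a modest ring can give the most active extract, probably because its peptides dissolve poorly and stay near home. The assay pays for mobility along with potency, so good travellers get overrated.

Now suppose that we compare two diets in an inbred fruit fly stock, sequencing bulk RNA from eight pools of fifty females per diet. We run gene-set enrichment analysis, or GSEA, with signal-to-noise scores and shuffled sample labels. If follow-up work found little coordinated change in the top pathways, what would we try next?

Ask what else our score pays for. It has noise on the bottom, so it rewards being easy to measure. Pools of inbred flies may be so alike that counting error dominates, and then abundant transcripts are our good travellers. A few that change can haul up an unremarkable set, while shuffling removes their huge scores from the comparison. We would call that set enriched, and extra replicates wouldn't rescue us.

We haven't shown this in our flies, but unlike the microbiologist, we need no second assay. Estimate dispersions with edgeR, where values around 0.01 or lower are a warning. Plot the scores against count, a thousand genes to a box. If the boxes grow steadily taller, rerun as preranked GSEA, unweighted, permuting gene sets. Then check the survivors with camera, because correlated genes can fool that test too.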